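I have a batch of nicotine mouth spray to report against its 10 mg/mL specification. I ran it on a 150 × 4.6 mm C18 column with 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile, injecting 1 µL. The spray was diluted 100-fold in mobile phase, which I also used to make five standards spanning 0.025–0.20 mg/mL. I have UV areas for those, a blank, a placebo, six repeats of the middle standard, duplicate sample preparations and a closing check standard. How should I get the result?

Use ordinary external calibration. Separations that rely on dilute hexafluorophosphate can give distorted, changing peaks when the sample arrives in methanol, even at 1 µL. Your samples and standards are made up in mobile phase, so that solvent mismatch is absent. It gives you no reason to raise the salt, reduce the volume or repeat the sequence.

1. Review system suitability as you normally would. Calculate the relative standard deviation of the six repeat areas as 100 times their standard deviation divided by their mean. Compare that value, the retention, the tailing and the plate count with your procedure's limits.
2. Examine the blank and placebo at nicotine's retention time. Neither should show interference above your allowed level.
3. Integrate standards and samples with the same settings, and look over the baselines that the software drew.
4. Fit A = mc + b to the five standards, where A is area, c is concentration, m is the slope and b is the intercept. Inspect the residuals for curvature, since a high correlation coefficient alone does not establish linearity. Standard concentrations should be corrected for purity and expressed as free nicotine if you weighed a salt.
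5. Back-calculate the closing standard to confirm that the response stayed within your drift limit.
6. Calculate c = (A − b)/m for each sample preparation. A batch on target will give about 0.10 mg/mL, comfortably inside your calibrated range.
7. Multiply each value by 100 to recover the concentration in the spray. Confirm that the duplicates agree within your limit, then average them.
8. Express the result as percent of target, which is 100 × (mean spray concentration)/(10 mg/mL), and compare it with the permitted range.

If those routine checks pass, report the concentration from the data you already have, together with the dilution factor and suitability results.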